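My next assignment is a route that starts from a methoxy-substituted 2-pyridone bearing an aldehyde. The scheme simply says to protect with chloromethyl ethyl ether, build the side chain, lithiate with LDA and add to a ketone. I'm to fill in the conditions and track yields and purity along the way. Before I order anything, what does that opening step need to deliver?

It needs to deliver the group on oxygen, and I can't assume the standard silver recipe will do that. With this chloride, 4-formyl-3,6-dimethoxy-2-pyridone reacts solely at nitrogen under silver carbonate in benzene. Its N-protected derivative then fails at the very sort of addition I'm heading for, while the O-protected version couples. Hünig's base in DMF gives that aldehyde about four parts O-ether to one part N-isomer.

That makes DMF without silver my first choice. I'll use a 0.3 M solution, 2 equivalents of Hünig's base and then 3 of the chloride, for 3 hours at ambient temperature, with precautions for a volatile carcinogen.

The pattern is only firm for that aldehyde and its derivatives. A related 2-quinolone may react on nitrogen even in DMF, and its derivative couples anyway. So I'll begin with a small portion, separate the products on silica and get an HSQC. A protecting-group methylene near 91 ppm means oxygen, while 71–78 ppm would point to nitrogen. With the O-ether identified, I'll scale up and take that compound towards the lithiation.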